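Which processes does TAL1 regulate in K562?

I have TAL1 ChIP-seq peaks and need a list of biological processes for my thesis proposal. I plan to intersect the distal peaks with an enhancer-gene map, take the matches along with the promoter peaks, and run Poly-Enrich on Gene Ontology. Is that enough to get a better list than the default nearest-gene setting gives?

Many distal peaks have no supported link in an enhancer map, so your intersection will silently remove them. For data like yours, maps significantly improve on the default only when those peaks are passed to their nearest gene. Once they are, most maps do.

Pool DNase and FANTOM5 enhancers across cell types, with ChIA-PET, FANTOM5 and DNase-correlation links. A K562-specific map would do about equally well. Give peaks more than 5 kb from a start site to their linked genes, then give every unmatched distal peak, and every promoter peak, to the gene with the closest start site. Resist widening enhancers to 1 kb for more matches, since that makes this scheme worse much more often than better.

With promoters included, expect the best maps to gain roughly 0.05 in F1, the balance of precision and recall. The rescued peaks probably carry signal the catalogs missed, although just having more peaks might account for their benefit. Build your process list from all the peaks, and don't call the proximity-assigned genes confirmed TAL1 targets.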